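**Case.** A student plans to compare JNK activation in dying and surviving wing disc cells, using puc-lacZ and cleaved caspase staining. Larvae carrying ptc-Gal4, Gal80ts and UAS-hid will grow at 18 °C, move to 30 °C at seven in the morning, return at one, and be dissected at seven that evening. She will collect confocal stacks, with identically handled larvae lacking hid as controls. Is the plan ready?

**Discussion.** Normal expression of puc might be mistaken for induction, but the controls supply that baseline. A subtler issue is that a signal must be read in cells that are being destroyed. Once injury has advanced far enough to erase a marker, responding cells pass for unresponsive ones.

That error requires late sampling. With a 16 h hid pulse and recovery, puc-lacZ is strongly reduced in dying cells, probably as a consequence of apoptosis, and only survivors appear to respond.

Her clock times, however, amount to 6 h of induction and 6 h of recovery. In this tissue, with this driver, that is long enough for the reporter to rise, as it scarcely has at the end of the pulse, and early enough for dying cells to retain it. Both populations can show their response, and she should run the experiment as written.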